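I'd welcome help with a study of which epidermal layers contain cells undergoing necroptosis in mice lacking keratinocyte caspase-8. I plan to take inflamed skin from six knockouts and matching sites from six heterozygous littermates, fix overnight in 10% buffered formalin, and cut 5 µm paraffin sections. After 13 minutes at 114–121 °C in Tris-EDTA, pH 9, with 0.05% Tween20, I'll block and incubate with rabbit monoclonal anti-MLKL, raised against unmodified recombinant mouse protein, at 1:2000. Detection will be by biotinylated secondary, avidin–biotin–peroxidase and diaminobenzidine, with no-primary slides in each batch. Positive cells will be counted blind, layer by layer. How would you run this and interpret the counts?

MLKL sits inactive in the cytoplasm of many healthy cells. During necroptosis, RIPK3 phosphorylates it, at Ser345 in the mouse, and it then oligomerizes and disrupts the plasma membrane. An antibody raised against unmodified recombinant protein is expected to recognize MLKL whether or not this has happened.

That matters here because inflammatory signals, especially interferons, raise MLKL expression. Your knockouts could show many more brown cells than their littermates simply because their skin is inflamed, and the most strongly stained layer need not be the one where cells are dying. Blind counting and no-primary slides cannot separate these possibilities. As planned, the counts would map MLKL expression and would not identify the necroptotic layers.

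I would make the main stain an antibody to phospho-Ser345 MLKL validated for mouse paraffin sections, keeping total MLKL on adjacent sections. Fix promptly, optimize retrieval and dilution for the new antibody, and block endogenous peroxidase and biotin. Include a known necroptotic positive control, a phosphatase-treated section and, if available, MLKL-deficient skin.

Score basal, spinous and granular layers as the fraction of keratinocytes positive, since the knockout epidermis will be thickened, and treat each mouse as one replicate. Punctate or membrane-associated phospho-MLKL in cells with necrotic morphology, without cleaved caspase-3 in the corresponding area, would support necroptosis in that layer.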